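**Scheduling lipopeptide harvests**

In Tris buffer, a highly reduced form of vitamin B12 held by the protein CarH lasts only about an hour, even with oxygen excluded. It survives longer in phosphate, possibly because Tris reacts with it. Replicates agree nicely while understating how well the protein protects its cargo.

Enzymatic assembly of iron-sulfur clusters can likewise be timed in a mass spectrometer, where the spraying solution doubles as the reaction medium. The customary ammonium acetate gives clean spectra but slows assembly, perhaps by competing for iron. In both cases, a plentiful supporting chemical helps to set the result.

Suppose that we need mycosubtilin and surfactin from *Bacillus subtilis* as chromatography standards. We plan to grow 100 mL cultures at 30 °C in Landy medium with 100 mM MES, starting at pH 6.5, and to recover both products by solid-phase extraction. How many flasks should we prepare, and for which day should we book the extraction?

Both estimates rest on a recipe with one concentrated, unvaried additive, whose slight side effects could add up to a large one. MES stands where Tris and acetate stood, although the chemistry need not be shared. Pilot flasks could agree on a low yield, and we would multiply cultures to compensate for an apparently feeble strain.

At 100 mM, MES can leave about a sixth of the mycosubtilin obtained with MOPS, and little surfactin. The evidence covers one strain, and a contaminant may be responsible. Settle the medium before the calendar.

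1. Substitute 100 mM MOPS alone (20.9 g/L free acid), accepting slightly more drift.
2. Adjust the complete medium to pH 6.5 at 30 °C and filter-sterilise it.
3. Sample triplicate pilot flasks every 12 hours for at least 72, continuing while titres rise. Surfactin can climb after 48 hours, whereas mycosubtilin can peak and fall.
4. Book each harvest at its product's peak, and calculate flask numbers from that titre and your extraction recovery.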